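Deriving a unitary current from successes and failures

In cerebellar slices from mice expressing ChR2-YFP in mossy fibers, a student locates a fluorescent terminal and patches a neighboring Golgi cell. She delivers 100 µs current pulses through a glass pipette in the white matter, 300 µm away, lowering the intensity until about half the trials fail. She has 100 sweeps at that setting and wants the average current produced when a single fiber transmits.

The usual approach is to average the successes at about 50% failures. Its weakness is the assumption that a barely effective stimulus produces normal release. We can see where that assumption enters by building up the mean response.

Let r(s) be the probability that a stimulus of strength s activates the fiber. Let p(s) be the probability of any release after activation, n(s) the mean number of vesicles per success, and q the current per vesicle. With linear summation:

Mean response = r(s) × p(s) × n(s) × q.

The fraction of successful trials is r(s) × p(s). Dividing by it gives:

Mean success = n(s) × q.

Threshold successes therefore give the unitary amplitude provided that n(s) already has its normal value.

That condition can fail when brief light pulses strike a ChR2-expressing terminal. Slow depolarization is thought to reduce calcium entry, leaving late, scattered, miniature-sized events around 40% of full size. One then measures on the plateau of each terminal's recruitment curve and relies on a small spot for isolation. Support for this effect is mixed, so anyone using light should check amplitude against energy.

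Here, however, the stimulus is current from a distant pipette. ChR2-YFP serves only as a label. A fully formed spike arrives at a resting terminal, so n is independent of s, and ordinary minimal stimulation is appropriate.

1. Keep the intensity that gives about 50% failures.
2. Separate successes from failures using the baseline noise.
3. Confirm that successes have a consistent shape and a short, stable latency.
4. Check that small intensity changes leave success amplitude unchanged, as expected for one axon.
5. Sum the baseline-subtracted amplitudes of the successes and divide by their number.

The student can report this value as the unitary amplitude, stating that failures were excluded.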